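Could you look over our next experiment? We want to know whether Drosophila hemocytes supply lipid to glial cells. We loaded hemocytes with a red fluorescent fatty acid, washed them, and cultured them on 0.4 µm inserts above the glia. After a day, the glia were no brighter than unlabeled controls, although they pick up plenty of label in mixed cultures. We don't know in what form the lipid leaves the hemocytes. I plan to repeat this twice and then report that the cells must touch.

Add unfiltered conditioned medium to those repeats. Your membrane separates cells, but it may also stop large vesicles or budded lipid droplets, leaving the glia dark even if touching is unnecessary.

Keep labeled, washed hemocytes in dye-free medium for about 24 hours. Spin that medium at 300 × g for five minutes, retain any floating lipid, and check microscopically that it is cell-free. Do not freeze it. Give glia 500 µL per well of a 24-well plate, either unfiltered or passed through a 0.4 µm filter. Run inserts alongside at the same donor-to-recipient ratio, with the final donor wash as a carryover control. Take confocal stacks at 6 and 24 hours.

Internal label from unfiltered medium shows that contact is dispensable. If the inserts stay negative, suspect a large carrier and calculate the fraction lost to filtration as 1 − (filtered signal / unfiltered signal), after subtracting background. The size explanation has little direct support, so test adsorption by filtering albumin-bound probe alone, and isolate and image the particles before naming them.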